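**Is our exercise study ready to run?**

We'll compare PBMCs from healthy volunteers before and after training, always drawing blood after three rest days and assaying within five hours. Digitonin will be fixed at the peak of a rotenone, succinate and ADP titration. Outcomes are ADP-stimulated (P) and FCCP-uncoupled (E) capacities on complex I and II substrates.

**Best answer**

Your rest days deal with the obvious objection, a lingering effect of the last workout. However, your calibration covers only part of the assay, and the setting that makes one signal largest may already be suppressing another.

The unexamined signal here is E. For reasons still unknown, PBMCs respond to that titration in two phases, and the peak dose is high enough to drag E below P. You would understate uncoupled capacity and might obscure a training effect.

Add a pilot first, with the same delay after collection. Put at least 5 million cells/mL in each chamber and test 2, 3, 4, 5 and 6 µg/million cells separately, through to the FCCP titration. Leave out oligomycin, and subtract the residual rate after rotenone and antimycin A. Too little digitonin shortchanges P, and too much costs you E, then both. Fix the study dose where both stay high and E/P is closest to 1.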